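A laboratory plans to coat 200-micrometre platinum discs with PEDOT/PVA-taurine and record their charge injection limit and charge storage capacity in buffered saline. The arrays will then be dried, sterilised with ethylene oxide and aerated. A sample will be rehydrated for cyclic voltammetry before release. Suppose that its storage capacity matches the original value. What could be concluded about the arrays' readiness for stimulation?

Solution. One property is being checked after treatment in order to certify another, measured only beforehand. That inference holds only if the treatment cannot change them separately. A slow test and a fast test of the same material need not move together.

Voltammetry counts the charge available during a slow sweep, whereas stimulation demands it in a fraction of a millisecond. In PEDOT/PVA-taurine, drying followed by ethylene oxide should be expected to reduce the injection limit even when storage capacity initially appears intact. This rests on few observations, and the cause is unsettled. The matching result would thus establish only that storage capacity was retained. Releasing the arrays under their original limit could permit excessive charge.

The release test must include pulsing of the sterilised, fully rehydrated sample. Use charge-balanced biphasic pulses at the original phase width, for example 100 microseconds. Subtract the access voltage from the voltage at the end of the cathodic phase, and find the current that brings this difference to −0.6 V against Ag/AgCl. Current times phase width, divided by disc area, gives the limit to record as the pre-implant baseline.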